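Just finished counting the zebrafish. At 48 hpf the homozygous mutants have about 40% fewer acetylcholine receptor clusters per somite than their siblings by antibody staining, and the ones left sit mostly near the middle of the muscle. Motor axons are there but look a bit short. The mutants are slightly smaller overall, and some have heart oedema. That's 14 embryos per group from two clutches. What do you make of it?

It could be a synapse formation defect, but my first suspicion is developmental delay or general poor health. Zebrafish receptor clusters first form in a central band, then appear more widely as motor axons extend and branch. Central clusters, short axons and smaller bodies therefore all fit a younger embryo, while the oedema suggests a broader problem.

For the next round, I'd do the following:

- Stage embryos by head-trunk angle and otic vesicle position, and compare mutants with siblings at about 36, 48 and 72 hpf. If they resemble younger siblings, delay is likely.
- Check whether mutants without oedema also lose clusters, and normalise counts to muscle area. Your existing images may answer this today.
- Co-stain with alpha-bungarotoxin and znp-1 or SV2. Normal cluster numbers per axon length point towards reduced outgrowth, whereas terminals lacking receptors suggest a clustering defect.
- Add phalloidin, since disorganised muscle fibres can lose clusters secondarily.

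A 40% drop is worth pursuing, and 14 per group is a reasonable start. Add a third clutch, score the same somites blind, and use embryos as your replicates, checking that each clutch agrees. Test touch responses before fixing, too.

If the deficit survives stage matching, neuron-specific versus muscle-specific rescue would show where the gene is needed.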